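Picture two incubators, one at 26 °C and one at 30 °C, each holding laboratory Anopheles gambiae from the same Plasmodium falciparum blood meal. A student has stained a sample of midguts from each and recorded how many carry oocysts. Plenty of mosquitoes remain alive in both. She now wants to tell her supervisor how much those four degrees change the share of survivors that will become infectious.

Heat keeps damaging these infections after oocysts have formed. At 26 °C almost all oocyst carriers acquire gland sporozoites, but that share collapses above 28 °C, to roughly one in seven at a constant 30 °C. Her midguts therefore hide a large loss, and waiting will not recover it, since the successful parasites develop quickly. She should multiply oocyst prevalence by a separate conversion probability for each temperature. Because the hot figure has limited support, she should measure her own: dissect glands daily until prevalence plateaus, then divide that plateau by oocyst prevalence.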